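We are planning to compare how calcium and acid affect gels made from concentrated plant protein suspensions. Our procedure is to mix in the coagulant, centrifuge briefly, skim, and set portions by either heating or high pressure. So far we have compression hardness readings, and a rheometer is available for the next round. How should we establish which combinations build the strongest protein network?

Pair every hardness value with a small-strain modulus and a photograph of the cut gel. Either coagulant can make the unheated suspension solid enough to retain air despite your spin. Heat joins those bubbles into voids and pressure makes them smaller, so a sound heat-set network can test soft. Replication will simply repeat that bias.

1. Before setting, measure tan δ = G″/G′, the loss modulus over the storage modulus. Values below one flag possible air retention, even when G′ is only about 10–100 Pa.
2. After setting, run a strain sweep with a roughened plate. Compare G′ within the linear region at a common frequency, such as 1 rad/s. Voids usually disturb this less than they disturb fracture.
3. Compress equal-sized cores twice. Record hardness and obtain cohesiveness as the second force area over the first.
4. Section and photograph all treatments. Electron microscopy samples too small an area for this purpose.
5. Interpret the measurements jointly. Rising G′ and hardness support reinforcement, without proving calcium bridging. Falling hardness and cohesiveness with stable G′ and more voids suggest defects. Falling G′ and hardness with no visible voids make a weaker network plausible.
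6. Where voids differ, degas first, remix gently if you centrifuged, and then fold in the coagulant. This control has not been validated, so verify that it reduces voids and see whether hardness comes back.
7. Measure pH after adding calcium chloride, which lowers it. Include a pH-matched control to isolate calcium's effect.
8. Weigh the liquid released during setting, especially under pressure, since later water-holding tests miss it. Losing a mass fraction s raises protein concentration c to at most c/(1 − s), which may add firmness.

The void explanation rests on visual comparisons in starchy pulse concentrates, and coarse aggregation may contribute too. Isolates can instead become stronger with calcium on heating, and air matters less if your suspensions stay fluid while being degassed.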